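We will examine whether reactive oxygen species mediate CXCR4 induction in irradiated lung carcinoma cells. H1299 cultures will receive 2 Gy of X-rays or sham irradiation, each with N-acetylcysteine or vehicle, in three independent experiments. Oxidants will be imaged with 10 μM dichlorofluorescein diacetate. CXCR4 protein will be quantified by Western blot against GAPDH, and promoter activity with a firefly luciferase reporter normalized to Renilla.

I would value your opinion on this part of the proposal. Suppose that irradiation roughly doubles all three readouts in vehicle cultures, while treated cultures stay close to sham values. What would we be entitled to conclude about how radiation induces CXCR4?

Let's draw the proposed chain: radiation raises oxidants, oxidants activate the CXCR4 promoter, and protein follows. N-acetylcysteine prevents all three increases, as that chain predicts.

Could it act another way? It may dampen mTOR, which supports HIF-1α and hence CXCR4 transcription. To overturn our reading, though, radiation would have to induce CXCR4 almost entirely through oxidant-independent mTOR signalling, with the drug blocking that route and the matching oxidant changes being incidental. Nothing here points that way, and mTOR is itself sensitive to redox state. Scavenging is the likelier explanation.

Could the drug simply depress expression? We would expect to see that in the treated sham cultures, and agreement between separately normalized protein and reporter signals makes a normalization artefact unlikely.

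So we can conclude that the results support radiation inducing CXCR4 through reactive oxygen species in H1299 cells, at least partly by increasing promoter activity. We cannot name the oxidant, because dichlorofluorescein is a general oxidation indicator, or the transcription factor, because we haven't tested one. HIF-1α knockdown would be a natural next step, and a rapamycin arm could test any mTOR contribution, but the proposed interpretation is reasonable as it stands.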